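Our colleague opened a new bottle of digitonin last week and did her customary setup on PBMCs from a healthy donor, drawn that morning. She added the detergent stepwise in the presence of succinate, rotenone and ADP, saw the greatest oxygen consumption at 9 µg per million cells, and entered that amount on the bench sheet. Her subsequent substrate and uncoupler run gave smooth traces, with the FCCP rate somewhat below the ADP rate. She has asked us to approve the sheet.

Taking the top of the titration curve is what nearly everyone would do, but PBMCs respond in two phases, and the maximum is an overdose. Her own trace carries the warning. Electron transfer capacity (E) cannot really be smaller than the ADP-stimulated respiration (P) it has just supported.

She should first exclude FCCP overshoot and omit oligomycin or cap it at 50 nM. Then she should compare single doses of 2 through 6 µg per million cells in separate chambers holding at least 5 million cells/mL. After about 15 minutes with digitonin, pyruvate and malate, adding ADP, glutamate and succinate gives P, and stepwise FCCP gives E. Both need the residual rate after rotenone and antimycin A subtracted.

The sheet should list the dose at which E and P agree best while staying high. E above P suggests incomplete permeabilization, whereas a decline in both means excess, even if they match. Support for this rule is limited to one laboratory, so we should see her dose series before signing.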